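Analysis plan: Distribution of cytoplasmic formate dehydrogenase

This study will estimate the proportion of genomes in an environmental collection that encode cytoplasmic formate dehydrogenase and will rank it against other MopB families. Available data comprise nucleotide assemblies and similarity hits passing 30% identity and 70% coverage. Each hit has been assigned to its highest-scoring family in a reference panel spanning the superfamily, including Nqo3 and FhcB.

No prevalence will be reported until every formate dehydrogenase hit, regardless of score, has been examined for its metal ligand. Overall similarity is insensitive to that single residue, so cofactor-less Nqo3/NuoG can substantially inflate the count despite being on the panel.

Complete genes will be translated from the assemblies without terminating at selenocysteine codons, then aligned with characterized catalytic and cofactor-less proteins. An enzyme structure will define the ligand column, separately from the iron-sulfur cysteines. Sequences will be retained if that column holds cysteine or selenocysteine, excluded if it clearly does not, and classed as unresolved if fragmentary or ambiguous. Phylogeny and gene neighborhoods will corroborate the calls. If many genomes have complex I but no apparent NuoG, we will broaden the panel.

Prevalence will equal genomes with at least one retained sequence divided by genomes surveyed. We will present it with and without unresolved candidates, alongside the fraction of hits excluded. Before reranking, FwdB hits will likewise be screened for FhcB. This residue rule will not be applied to families using serine, aspartate or no protein ligand.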